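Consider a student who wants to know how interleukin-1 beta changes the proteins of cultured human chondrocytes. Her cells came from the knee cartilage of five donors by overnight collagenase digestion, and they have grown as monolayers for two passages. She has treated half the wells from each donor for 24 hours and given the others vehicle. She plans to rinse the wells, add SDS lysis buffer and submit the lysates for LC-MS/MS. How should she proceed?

She should lyse the cells directly in their wells, just as she planned. A quick, thorough rinse with cold PBS removes the medium, and 5% SDS in 50 mM triethylammonium bicarbonate with protease inhibitors ends cellular activity almost at once.

Some of you heard "overnight collagenase" and thought of fixation. That concern belongs to experiments asking what chondrocytes contained inside the joint. There, living cells alter their proteins during hours of release, so we lightly fix the cartilage beforehand. But look at her material. These are passaged monolayers, and her question concerns their behavior in culture. Isolation happened long before treatment, and no digestion separates the state she cares about from lysis. Fixative would have nothing to protect.

She can therefore reduce, alkylate and digest the proteins with trypsin in the ordinary way, then randomize the run order. She should compare treated and vehicle log2 intensities, paired by donor, and correct for multiple testing. What she reports is the cytokine response of cultured chondrocytes.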